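A method that recognises only some members of a group makes the others seem absent. In mixed rat brain cultures, the lectin IB4 brightly marks round microglia, the activated immune cells, but can miss branched ones. Totals come out low unless a broader marker, such as Iba1, is used.

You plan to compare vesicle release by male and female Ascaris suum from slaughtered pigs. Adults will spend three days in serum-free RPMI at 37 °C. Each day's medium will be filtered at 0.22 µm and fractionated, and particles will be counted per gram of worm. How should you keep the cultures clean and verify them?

"Clean" covers many organisms, and any narrow check will pass those outside its range.

| Brain culture | Worm culture |
|---|---|
| All microglia | All bacteria |
| IB4 | Agar or endotoxin testing |
| Branched cells | Mycoplasma |
| Iba1 | Added mycoplasma assay |

The consequences differ. Missed microglia lower a count, whereas missed mycoplasma can cross the filter and raise one, imitating greater secretion. They must therefore be suppressed as well as found, and they can survive washing, penicillin, streptomycin and amphotericin B.

Supplement those drugs with ciprofloxacin, at 10 µg/mL during washing and 5 µg/mL in every change of medium. Test each day's harvest by mycoplasma PCR and on agar, and count particles only from harvests that pass both.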